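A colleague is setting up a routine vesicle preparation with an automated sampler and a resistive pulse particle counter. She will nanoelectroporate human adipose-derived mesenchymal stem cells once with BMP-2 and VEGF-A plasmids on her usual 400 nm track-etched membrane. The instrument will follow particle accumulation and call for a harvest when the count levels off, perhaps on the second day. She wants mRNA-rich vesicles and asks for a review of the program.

The trigger should be elapsed time, because the counter cannot see cargo. These cells release a burst of particles even when porated without plasmid. Their vesicle mRNA peaks around hour 8 and falls away quickly, while release peaks around hour 12. Waiting for a plateau therefore adds poorly loaded vesicles and reduces mRNA per particle. Cellular expression is no better as a trigger, since it remains high beyond a day. She should retain all medium from the moment of poration and program the harvest for hour 16, even if counts are still climbing.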